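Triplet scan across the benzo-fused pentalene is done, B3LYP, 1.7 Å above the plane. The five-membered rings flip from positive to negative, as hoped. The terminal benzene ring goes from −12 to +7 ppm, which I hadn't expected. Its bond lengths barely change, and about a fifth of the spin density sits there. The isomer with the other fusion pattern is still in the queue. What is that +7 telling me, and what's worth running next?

The +7 suggests that the benzene ring has lost its diatropic current, but it is too small to establish antiaromaticity. B3LYP tends to overstate paratropicity in small acene triplets, enough to make a nonaromatic ring look antiaromatic. That may not carry over to a pentalene, so it needs checking. The adjacent diatropic pentalene can also deshield that probe somewhat.

A fifth of the spin makes a weak local paratropic current plausible, and unchanged bond lengths don't exclude one, because currents can change much more than geometry. Still, the structure and spin together point to a triplet centered on the pentalene.

I would run these next:

- Repeat the scan at the same geometry and basis with CAM-B3LYP, BHandHLYP and UHF, checking stability and S squared. In acenes, UHF usually errs the opposite way to B3LYP. If the +7 vanishes or turns modestly negative, give the values and report that ring as method dependent and probably nonaromatic.
- Map the π current with ACID or GIMIC. Circulation around the benzene ring itself would support local paratropicity, while little current there would point to its neighbors.
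- If the claim is central and the methods disagree, calculate CASSCF shieldings with the full π space, if affordable.

Leave the other isomer in the queue and give it the same method check, since a difference between isomers is usually more trustworthy than one small value. The five-membered ring reversal fits Baird's rule, and the repeat scans will test that at no extra cost.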